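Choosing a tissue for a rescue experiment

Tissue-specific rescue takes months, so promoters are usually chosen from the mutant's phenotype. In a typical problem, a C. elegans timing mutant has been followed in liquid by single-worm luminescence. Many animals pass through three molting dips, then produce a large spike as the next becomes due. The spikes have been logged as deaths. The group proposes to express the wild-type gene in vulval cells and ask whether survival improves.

The choice of promoter depends on knowing which structure failed. Although vulval rupture raises luminescence, a spike occupying the position of a molt can also mark failure to cast off the pharyngeal cuticle. The proposed experiment could therefore target the wrong tissue and measure deaths that have not yet occurred.

Before cloning, halt a recording after the spikes and collect the worms by well, including mutants with normal traces. Worms from maintenance plates are unsuitable, since the defect can be confined to liquid. Examine head and vulva with differential interference contrast. Old cuticle joined to the mouth plug, sometimes with a partly extracted pharynx, identifies failed shedding. Tissue expelled through the vulva identifies rupture. Retained late embryos weigh against immediate death, but may simply reflect starvation.

If shedding has failed, include promoters for the cuticle-producing tissues of the pharynx and epidermis, and score rescue as completion of the fourth molt in the same medium. If rupture is confirmed, the vulval construct remains reasonable. The spike cannot decide the matter, because its link to shedding rests on endpoint microscopy of a single double mutant.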